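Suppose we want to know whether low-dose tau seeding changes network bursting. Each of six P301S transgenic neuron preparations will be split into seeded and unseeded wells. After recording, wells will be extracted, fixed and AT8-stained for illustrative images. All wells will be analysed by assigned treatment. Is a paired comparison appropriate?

Variation between preparations is the obvious worry, but each supplies both treatments. Less obviously, a removal step precedes staining, and such steps make weakly retained material appear absent. Extraction can hide widespread seed-induced AT8, allowing affected neighbours to pass as controls. Labs' findings vary, so anyone classifying individual cells should check unextracted seeded and unseeded cultures first.

Here that loss may well occur, but the stain assigns nothing. Recordings precede extraction, and the controls are already unseeded tau-expressing cultures, so lost staining cannot alter a burst rate or move a well between groups.

Proceed with extraction as planned. Average burst rates by treatment within each preparation, and report the mean of the six paired differences with its confidence interval.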